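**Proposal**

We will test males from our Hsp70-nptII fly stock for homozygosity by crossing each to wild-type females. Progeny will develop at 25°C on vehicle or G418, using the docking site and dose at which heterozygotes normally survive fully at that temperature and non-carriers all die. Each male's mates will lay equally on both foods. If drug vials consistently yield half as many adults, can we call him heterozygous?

**Review**

Differences in male fertility need not trouble you, since each male supplies his own vehicle control.

Reading genotype from survival is riskier when resistance relies on an uninduced promoter. If its background output is inadequate, carriers die too, as can happen with Hsp70-hph in the absence of heat shock. A homozygous father could then look heterozygous.

That error needs a marker and site for which basal expression falls short. You have nptII with G418, at a site and dose where one copy protects fully at 25°C. The missing half are therefore non-carriers. Run the crosses unheated as proposed, and score fathers near 50% as heterozygous and those near 100% as homozygous.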